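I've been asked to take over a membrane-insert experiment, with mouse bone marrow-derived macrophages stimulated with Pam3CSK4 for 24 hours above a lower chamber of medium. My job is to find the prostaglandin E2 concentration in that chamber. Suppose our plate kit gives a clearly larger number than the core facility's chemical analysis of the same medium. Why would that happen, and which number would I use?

I know one ELISA can exceed liquid chromatography with tandem mass spectrometry (LC-MS/MS) for these cells in ordinary culture. Antibody binding to other cyclooxygenase products and unequal calibration are both possible, unproven explanations. Labs differ, so I'll check my inserts by splitting several supernatants between ELISA and isotope-dilution LC-MS/MS. Their relative accuracy is untested here, so I'll include stimulated, indomethacin-treated medium with and without a verified PGE2 spike, recalibrating whichever misreads it. If both recover it and the samples agree, I'll keep ELISA. If ELISA remains higher, I'll use LC-MS/MS.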